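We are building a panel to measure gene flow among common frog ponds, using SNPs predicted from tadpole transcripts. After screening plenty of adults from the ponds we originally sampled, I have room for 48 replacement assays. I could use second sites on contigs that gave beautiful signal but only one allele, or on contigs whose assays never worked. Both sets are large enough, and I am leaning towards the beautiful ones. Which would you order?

Spend all 48 on the contigs whose assays never worked, keeping away from the original oligo positions. An intron or flanking variant probably spoiled those assays, and a second site should do about as well as one on an untested contig. Beautiful signal with one allele undermines the read evidence, which neighbouring predictions often share. Expect roughly three markers from failed contigs for every two you would get from the others. Support for that ratio is slight, so check your replacement yield against the first screen before ordering more.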